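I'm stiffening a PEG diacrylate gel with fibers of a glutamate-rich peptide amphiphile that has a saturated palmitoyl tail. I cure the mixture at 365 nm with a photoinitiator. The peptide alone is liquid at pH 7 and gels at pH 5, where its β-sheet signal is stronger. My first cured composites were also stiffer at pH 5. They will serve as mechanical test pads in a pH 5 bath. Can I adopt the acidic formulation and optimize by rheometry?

Your modulus arises from a covalent PEG network, formed by radical reaction of dissolved acrylate groups, together with a physical network of peptide fibers. Acid reduces repulsion between the glutamates, helping those fibers associate and carry load.

Acidifying can backfire when the fibers themselves must polymerize through diacetylenes, because that reaction needs a packing geometry that stronger assembly may disturb. Your tail is palmitoyl, so there is no such reaction to lose. Go ahead at pH 5 and choose by stiffness.

1. Adjust the components to pH 5 and mix thoroughly before the peptide sets.
2. Prepare several peptide concentrations in replicate, including PEG without peptide, at a fixed photoinitiator level.
3. Irradiate until the storage modulus stops rising. Check that thick or cloudy pads cure right through.
4. Compare the cured samples at 1 Hz and a strain within the linear range, such as 0.1%.
5. Soak them in the working bath until swelling settles, and measure again.

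Keep the formulation that gives uniform pads with the stiffness you need after soaking.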